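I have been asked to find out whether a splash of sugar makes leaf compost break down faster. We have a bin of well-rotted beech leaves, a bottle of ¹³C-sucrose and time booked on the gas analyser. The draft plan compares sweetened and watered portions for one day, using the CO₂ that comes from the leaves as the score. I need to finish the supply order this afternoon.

Beech leaves are poor in nitrogen, so sugar-fed microbes might digest them for nitrogen while respiring less leaf carbon. Our score could point the wrong way. The evidence comes from one forest soil, so I should check compost directly.

I'll add a little ¹⁵NH₄Cl to parallel portions of both treatments, extracting at 0, 4 and 24 hours. From ammonium-N (M) and its ¹⁵N atom% excess (E), gross mineralisation over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). If sugar raises this while lowering leaf-derived CO₂, I'll report decoupling without claiming slower breakdown.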